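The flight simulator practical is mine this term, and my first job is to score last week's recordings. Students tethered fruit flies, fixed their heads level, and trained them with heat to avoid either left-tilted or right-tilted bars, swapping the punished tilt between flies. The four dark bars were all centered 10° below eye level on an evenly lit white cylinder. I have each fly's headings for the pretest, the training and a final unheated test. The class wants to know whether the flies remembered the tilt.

The first thing to check is the background, because it decides whether that bar height should worry me. On black, patterns at or below eye level can yield almost no memory despite normal discrimination and heat avoidance, and I would start them 10–20° above the eye's equator.

Our cylinder is white, so that advice does not carry over. On white, flies fixate well at about 10–20° below eye level, and there is no established memory benefit from raising the patterns. White has its own difficulty when high and low bars straddle eye level, since attraction to the lower bar can swamp training. Ours all share one height, so I can score the recordings as usual.

For each fly, I will calculate (safe time − punished time)/total time in the final unheated test. I will check the pretest for bias, weight the two punished tilts equally, and test the scores against zero with flies as the replicates. If the index is reliably positive, I will tell the class that the flies remembered.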